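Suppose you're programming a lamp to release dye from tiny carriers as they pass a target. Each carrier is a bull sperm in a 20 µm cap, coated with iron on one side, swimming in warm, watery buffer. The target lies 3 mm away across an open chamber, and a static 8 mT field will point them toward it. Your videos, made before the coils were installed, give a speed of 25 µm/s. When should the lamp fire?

Many of you will say 120 seconds. By then, the carriers could be almost two millimetres past the target.

You see, the field also restrains the head, and a flagellum responds to how its head is held. It beats just as often, but each beat carries the cell farther, probably because the waveform changes. So multiply by 1.6 for a first estimate. That gives 40 µm/s, or 75 seconds.

The evidence for that factor is slim, so calibrate before setting the timer. Film with the field off and at 8 mT, for three seconds at about 500 frames per second. Smooth positions over a tenth of a second to get speed, and read beat frequency from the tail's bending. Speed divided by frequency should rise in the field. Toggle the coils to see that the gain reverses, and make sure empty caps don't drift.

Finally, these swimmers can corkscrew, which delays arrival. Divide your 3 mm by their guided rate of progress toward the target. That is your lamp setting.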